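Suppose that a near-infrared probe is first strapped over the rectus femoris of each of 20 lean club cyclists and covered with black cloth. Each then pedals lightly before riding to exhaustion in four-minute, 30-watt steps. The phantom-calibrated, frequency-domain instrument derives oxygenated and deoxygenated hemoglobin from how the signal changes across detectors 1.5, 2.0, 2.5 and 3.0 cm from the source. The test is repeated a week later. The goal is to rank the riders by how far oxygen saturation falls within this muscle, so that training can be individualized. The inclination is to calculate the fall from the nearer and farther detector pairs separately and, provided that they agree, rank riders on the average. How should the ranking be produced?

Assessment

Light reaching any of these detectors has crossed skin and fat on its way into and out of the muscle. The cloth excludes room light, and taking slopes across distance largely cancels losses common to all detectors, including much of the effect of pigment and skin flushing. Myoglobin is indistinguishable from hemoglobin here, but it also reports oxygen within the muscle, so it does not undermine the purpose.

Fat is harder to dismiss. Sampling depth is roughly half the source distance, or about 0.75 to 1.5 cm, and even lean riders can differ by several millimeters in the tissue covering this muscle. Slopes tolerate a thin layer well, but as it thickens, more light travels through fat, whose saturation changes little with exercise. A true 30-point fall would read as roughly 27 if muscle supplied 90% of the signal, and 21 if it supplied 70%. That could reorder similar riders. A uniform phantom cannot correct for it, and it would recur a week later.

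Would agreement between the pairs exclude this? A large disagreement would be informative, but their sampling volumes overlap and lie beneath the same fat, so both can be diluted while agreeing within their noise. Each pair spans just 0.5 cm, making that noise considerable. With equal, independent detector errors, averaging the two short slopes gives about twice the error of fitting one line through all four points. Averaging therefore loses precision and keeps the shared bias.

The ranking should come from the four-detector fit, using the fall from light pedaling to exhaustion averaged over both visits. I would measure skin and fat thickness under the probe by ultrasound and adjust the falls for any dependence on it, then treat riders as tied when their adjusted values differ by less than the week-to-week variation. I am fairly sure that pair agreement alone leaves a real risk of ranking partly by fat thickness, though its size in this lean group is uncertain.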